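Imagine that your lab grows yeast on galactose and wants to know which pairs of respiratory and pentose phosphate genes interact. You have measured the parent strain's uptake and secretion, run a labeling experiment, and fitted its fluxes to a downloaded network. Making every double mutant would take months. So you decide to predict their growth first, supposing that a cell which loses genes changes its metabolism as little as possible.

Measure that change in how much of each metabolite the cell makes. This choice matters most, and here is why. Suppose I divide one reaction's coefficients by ten. The chemistry is identical, but its flux is now ten times larger. If you add up flux differences, as MOMA does, changing that reaction costs ten times more, or a hundred times more with squares. Your solver takes another route, and a living mutant may be declared dead. Multiply flux by coefficient, though, and my factor of ten cancels.

The method built on this is called MiMBl, for Minimization of Metabolites Balance. Start by giving each reversible reaction two nonnegative fluxes, in your matrix S and your parental fluxes w. Write each internal metabolite's turnover as tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ. Leave ATP and NADH in, because they help constrain the answer.

Now introduce a nonnegative excess pₘ and shortfall nₘ, with tₘ(v) − pₘ + nₘ = tₘ(w). Minimize Σₘ(pₘ + nₘ) while enforcing Sv = 0, your bounds, and zero flux through deleted reactions. Holding that minimum, settle ties by minimizing Σ|vᵢ − wᵢ|/|wᵢ|, skipping terms where wᵢ is zero. The biomass flux is your prediction.

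Then challenge it four ways. Rescale some reactions, adjusting bounds and reference fluxes inversely, and confirm that growth and distance hold still. Look for reactions running both ways at once, which counterfeits turnover, and block that with binary variables if necessary. Find the lowest and highest growth at the optimal distance. Finally, try other parental flux maps that fit equally well, because the reference often changes the answer.

We can prove that notation no longer matters, but accuracy has had little testing, so build some mutants and compare. Run growth-maximizing flux balance analysis alongside. MiMBl may find more interactions at the price of more false alarms, and you should expect both to miss most real ones.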